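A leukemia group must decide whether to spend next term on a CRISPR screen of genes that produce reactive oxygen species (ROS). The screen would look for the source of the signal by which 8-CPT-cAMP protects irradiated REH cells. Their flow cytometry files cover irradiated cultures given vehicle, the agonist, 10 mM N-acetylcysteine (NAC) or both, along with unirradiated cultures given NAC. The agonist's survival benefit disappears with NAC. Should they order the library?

**1. What must be checked before anything is ordered?**

Test NAC and 8-CPT-cAMP together in unirradiated cells, beside vehicle and each compound alone. The screen assumes that protection needs ROS, but this pair itself causes apoptosis in B-cell precursor leukemia cells. At this NAC dose with 100 μM agonist, expect about a third or more to die in 24 hours. The NAC-only control cannot reveal that. If the pair kills clearly more than its components, replace NAC. Subtraction cannot salvage the files, and lower doses are not known to be safe. Even a confirmed drop in ROS would settle nothing, since ascorbate scavenges without the same killing.

**2. Which experiment would give a sound basis for the screen?**

Repeat the four treatments using ascorbate, first checking that pair for toxicity too. Incubate cells at 4 × 10⁵ per mL with 100 μM ascorbate for an hour, then with 100 μM 8-CPT-cAMP for 45 minutes before 10 Gy. Keep matching unirradiated cultures, and score propidium iodide uptake at 24 hours. Measure CellROX Green two hours after irradiation, including cells given 25–50 μM hydrogen peroxide for 30 minutes with and without ascorbate. Ascorbate must suppress the treatment's ROS as well as the peroxide signal.

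**3. Which outcome justifies the library?**

Once the unirradiated pair proves harmless, compute 1 − (irradiated viability / matched unirradiated viability) for each treatment. Protection is the amount by which the agonist lowers this value. If ascorbate reduces both ROS and protection, and another compatible scavenger agrees, the screen has a reasonable premise. If ROS drops while protection holds, which is quite plausible, the term is better spent elsewhere. If ROS does not drop, the question remains open. Death above the radiation-only level should prompt another look at toxicity before any money is spent.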